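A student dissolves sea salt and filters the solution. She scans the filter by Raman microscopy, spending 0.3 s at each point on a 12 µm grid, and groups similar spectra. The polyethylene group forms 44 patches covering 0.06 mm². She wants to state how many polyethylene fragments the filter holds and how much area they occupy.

**Should she report those figures as they stand?**

No, both are probably low. Weak signals, especially from rims, go unclassified, which can lose roughly half the fragments and two thirds of the area.

**What should she do instead?**

She should outline particles in a darkfield image, verify the outlines against hand tracings, and record about 20 s of signal near each centre. She then counts those matching polyethylene and sums their optical areas.

**Could she simply triple her mapped area?**

She could not, because experience varies among laboratories. Overlaying her map on the photograph will reveal her own loss.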